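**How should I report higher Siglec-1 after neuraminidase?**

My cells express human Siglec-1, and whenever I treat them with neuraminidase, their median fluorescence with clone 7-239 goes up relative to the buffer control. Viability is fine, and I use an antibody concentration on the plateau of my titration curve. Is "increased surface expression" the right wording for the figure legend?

Not yet. Sialic acids on your cells can shield Siglec-1 from 7-239, even though it binds at nanomolar concentrations, and a plateau doesn't prove that every receptor is labeled. Removing those sugars should brighten the stain by itself.

Repeat with 7D2 in separate tubes. It is another ligand blocker, but masking affects it only slightly, so it reflects abundance better. Compare background-subtracted treated/control ratios. If 7D2 stays near one while 7-239 rises, write "increased accessibility." This hasn't been widely validated, so if both rise substantially, follow up with surface biotinylation and immunoblotting.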